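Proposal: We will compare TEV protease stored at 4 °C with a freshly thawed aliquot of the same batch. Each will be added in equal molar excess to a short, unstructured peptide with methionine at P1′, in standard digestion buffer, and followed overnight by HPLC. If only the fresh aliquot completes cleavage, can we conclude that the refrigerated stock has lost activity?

Review: The substrate relies on a tabulated tolerance, and such rules can fail when the material changes, as when warnings about copper powder overpredict pesticide losses on coarse granules. For TEV, that happens in cells, where a site beside a folded domain is cut slowly, probably through poor access, and methionine nearly stops it.

That failure requires leaving the conditions behind the tables. A free peptide with plenty of purified enzyme stays within them, and complete cutting by the fresh aliquot would show that this substrate works. The conclusion would be sound. Keep the methionine, run both digests side by side, and compare the product peak areas over time.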